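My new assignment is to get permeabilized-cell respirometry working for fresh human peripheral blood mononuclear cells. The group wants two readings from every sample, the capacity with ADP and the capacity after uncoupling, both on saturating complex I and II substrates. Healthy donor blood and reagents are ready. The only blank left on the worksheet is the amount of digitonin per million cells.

What would convince me that an amount is right? In healthy cells of this type, the two readings should roughly coincide. Sparse digitonin shortchanges the ADP reading, while a surplus erodes the uncoupled reading and eventually both.

Chasing maximum flux with succinate and ADP will not get me there, because these cells give a two-phase curve whose summit is already too much detergent. I will therefore give separate chambers different amounts below that summit, carry each through to uncoupling, and write down the amount where the readings agree without either having sagged.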